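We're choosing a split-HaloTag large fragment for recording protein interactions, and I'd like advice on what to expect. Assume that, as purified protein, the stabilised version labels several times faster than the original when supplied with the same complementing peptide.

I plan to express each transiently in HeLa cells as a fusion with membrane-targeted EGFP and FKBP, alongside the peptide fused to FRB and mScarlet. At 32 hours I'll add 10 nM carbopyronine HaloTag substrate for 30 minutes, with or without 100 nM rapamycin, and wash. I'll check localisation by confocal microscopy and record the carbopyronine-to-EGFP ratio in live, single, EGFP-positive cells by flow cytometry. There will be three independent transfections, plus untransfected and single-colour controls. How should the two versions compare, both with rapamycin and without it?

Each large fragment spends hours at 37°C before seeing dye, and the stabilised one may accumulate better. However, EGFP is on the same chain, so your ratio largely corrects for abundance. If more of the original sits unfolded beside fluorescent EGFP, that is a real loss of recorder performance and widens the gap. Comparing matched EGFP and mScarlet gates will handle differences in peptide supply.

During that wait, the fragment also meets peptide by chance, but nothing is recorded until dye arrives. Without rapamycin, these weak encounters should give little labelling, although stabilisation may raise it, especially in the brightest cells.

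With rapamycin, the peptide is recruited within minutes and labelling accumulates. The versions would converge if both approached completion or became wholly limited by dye entry. At only 10 nM for 30 minutes, some compression is plausible, but the slower original is unlikely to catch up. The covalent label then survives washing and harvesting.

I expect the stabilised version to give a clearly higher carbopyronine-to-EGFP ratio with rapamycin, probably severalfold, though not necessarily the purified-protein factor. Without rapamycin, both should be low, with the stabilised version possibly somewhat higher. It is the likely better choice for signal, although its fold induction need not improve as much.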